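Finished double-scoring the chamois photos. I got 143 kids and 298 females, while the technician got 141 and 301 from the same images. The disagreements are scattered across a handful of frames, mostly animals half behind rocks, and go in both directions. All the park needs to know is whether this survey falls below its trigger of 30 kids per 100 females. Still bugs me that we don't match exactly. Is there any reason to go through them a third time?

No, you're done. Your counts give 48.0 kids per 100 females and the technician's give 46.8, both far above 30. You would have to lose more than 50 kids to cross the trigger, and you differ by two. Even a rough 95% sampling interval, about 39 to 58, clears it comfortably.

Small disagreements in both directions over half-hidden animals are what good independent scoring looks like, and a third pass won't make the rocks any more transparent. Keep both score sheets and report: "The survey found about 47 kids per 100 females (independent scores of 48.0 and 46.8), well above the trigger of 30."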